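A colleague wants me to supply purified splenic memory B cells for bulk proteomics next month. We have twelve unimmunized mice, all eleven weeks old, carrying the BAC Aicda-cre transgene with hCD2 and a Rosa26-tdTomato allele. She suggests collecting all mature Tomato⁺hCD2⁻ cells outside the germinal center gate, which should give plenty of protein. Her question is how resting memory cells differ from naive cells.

First I must measure how many transitional cells are already Tomato⁺. Developing B cells can express enough Aicda to trigger Cre without detectable hCD2, and they keep the label as naive cells. Excluding CD93⁺ cells leaves those descendants behind, so her generous yield might be mainly naive protein. A Cre-negative control would reveal none of this.

In a pilot, I will record the labeled fraction of T2 cells, b, and of mature non-germinal-center cells, f, mouse by mouse. With stable labeling and equal survival, b/f is roughly the share due to development. Near one, Tomato alone hardly selects memory. Other groups have had differing results, so I will measure this here and again whenever age, driver or reporter changes.

For the sort, I will take live singlets, then dump⁻CD19⁺B220⁺CD138⁻ cells, putting CD3 in the dump because some T cells are labeled. Next come CD93⁻CD43⁻, then CD38⁺GL7⁻, then Tomato⁺hCD2⁻. This is only the parent gate.

Cells must show independent evidence of memory to reach her tube. I will collect IgM⁻IgD⁻ cells, confirmed with IgG or IgA, as switched memory. If she wants unswitched memory too, I will exclude marginal zone cells and separately collect IgM⁺ cells expressing CD73, CD80 or PD-L2. I must tell her that marker-negative memory is lost.

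Yield will be low, and I will pool spleens while holding the gate fixed. Failing that, we can immunize, wait at least four weeks and add an antigen probe.

Finally, I will sequence the JH4 intron from the sorted cells, unlabeled naive cells and germinal center cells. I want the fraction of sequences carrying mutations, since a few heavily mutated cells can lift an average. Even activated cells can be unmutated, so I will report this as evidence of enrichment without claiming a purity.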